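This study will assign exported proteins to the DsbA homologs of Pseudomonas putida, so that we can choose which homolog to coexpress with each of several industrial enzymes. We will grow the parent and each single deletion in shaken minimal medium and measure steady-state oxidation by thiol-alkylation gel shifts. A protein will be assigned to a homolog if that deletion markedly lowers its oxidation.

Weak shifts will not yet exclude a pairing. In aerated E. coli, some substrates stay substantially oxidized without DsbA, presumably oxidized by air itself, so even matched flasks understate their dependence. Whether P. putida behaves similarly needs checking.

We will grow parent and deletions in duplicate, both shaken and in completely full 15 mL screw-cap tubes to limit oxygen. After harvesting into ice-cold trichloroacetic acid (10% w/v final) and alkylating identically, we will compare strains within each condition. Wherever tubes enlarge the difference and the parent stays oxidized, we will use them to assign partners.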